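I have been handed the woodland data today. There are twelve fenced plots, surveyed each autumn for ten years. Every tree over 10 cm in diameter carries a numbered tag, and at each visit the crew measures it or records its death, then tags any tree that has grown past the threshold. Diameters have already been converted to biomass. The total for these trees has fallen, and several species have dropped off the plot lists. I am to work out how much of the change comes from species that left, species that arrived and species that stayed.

My first question is whether a species could drop off a list while still being in the plot. That happens when the data are a catch from a larger community, as with insects in a suction sample. Scarce species come and go by chance, so losses and gains appear even when nothing has changed. With one such catch per visit, I would divide its individuals randomly into halves and use the partition between them as the zero-year baseline.

Here, though, every qualifying tree is tagged and accounted for at each visit. This is a census, and a second crew on the same day would return the same species list. Halving it would manufacture absences that the fieldwork never produces. I can partition the full records directly.

1. I will check the tag histories for renamed or reidentified trees, so that a corrected label does not count as turnover.

2. I will confirm that the same biomass equations were used throughout, then sum living biomass by species, plot and year.

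3. I will compare each later survey with the first. Loss is minus the initial biomass of species present only at the start. Gain is the later biomass of species present only in the later survey. The persisting component is the summed change in species present at both.

4. I will verify that the three components add up to each plot's total change.

5. I will graph their means through time and get intervals by resampling whole plots, because repeated visits to a plot are not independent.

6. I will repeat this from other starting years, in case the first was unusual.

In the report, a lost species will mean one with no living tree over 10 cm left in that plot. It may still be there as saplings.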